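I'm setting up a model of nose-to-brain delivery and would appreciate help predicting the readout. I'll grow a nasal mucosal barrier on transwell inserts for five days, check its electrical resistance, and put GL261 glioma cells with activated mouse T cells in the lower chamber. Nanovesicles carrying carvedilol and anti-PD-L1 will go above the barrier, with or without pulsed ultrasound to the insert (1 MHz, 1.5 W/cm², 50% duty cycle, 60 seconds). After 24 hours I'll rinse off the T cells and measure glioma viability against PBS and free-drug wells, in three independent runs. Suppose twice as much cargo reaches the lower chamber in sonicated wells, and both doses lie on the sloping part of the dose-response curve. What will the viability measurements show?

Let's imagine that resistance was good, the PBS and free-drug wells behaved, and we still drew the wrong conclusion. The step those controls can't see is sonication, so could the sound itself have killed or loosened glioma cells that we then counted as drug kills?

We apply 1.5 W/cm² for an effective 30 seconds, or 45 J/cm². Medium absorbs very little at 1 MHz over a few millimetres. Plastic absorbs more, but we would expect roughly a few degrees of brief warming, well short of a lethal thermal dose. Mechanical stress is more credible, since this intensity can permeabilise cells and plates can support standing waves. Still, we have one short exposure aimed at the insert, with no added microbubbles. To explain the result, direct damage would have to rival the effect of doubling a dose on the responsive part of the curve. A smaller contribution is likelier, and it would widen the gap in the same direction. We can remove it by sonicating the insert over cell-free medium and transferring both, or measure it with ultrasound plus PBS.

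Working back from the readout, we might also have T cells left after rinsing, adding metabolic signal and hiding some killing. They are small and mostly non-adherent, though, so many would have to remain selectively in sonicated wells to erase the difference. That is unlikely with consistent rinsing.

So we should see lower glioma viability with sonicated nanovesicles than with unsonicated ones, and both below PBS. Twice the cargo needn't mean twice the killing, because the gap depends on the curve's slope. Free drug will rank according to how much of it reaches the cells, which we haven't been given. The extra killing is reasonably read as greater delivery, and a resistance reading after sonication would help show whether that involved opening the barrier.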